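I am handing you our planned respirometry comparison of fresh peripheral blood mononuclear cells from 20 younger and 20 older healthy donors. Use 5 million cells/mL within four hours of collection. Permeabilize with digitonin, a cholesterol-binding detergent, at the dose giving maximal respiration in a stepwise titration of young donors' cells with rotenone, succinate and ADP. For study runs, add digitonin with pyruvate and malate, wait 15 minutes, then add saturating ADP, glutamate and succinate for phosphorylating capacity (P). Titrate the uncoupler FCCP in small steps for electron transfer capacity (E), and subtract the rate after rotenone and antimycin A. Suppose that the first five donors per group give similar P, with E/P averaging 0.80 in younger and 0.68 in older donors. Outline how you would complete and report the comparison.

The tempting reading is that ageing lowers electron transfer capacity, but look at the younger group first. The chain supported P just minutes earlier, and removing the constraint of phosphorylation should leave respiration at least as high. Both ratios are below one, so something is distorting the measurement in both groups.

Too little ADP or incomplete permeabilization would depress P and tend to raise E/P, so I would drop those explanations. Subtracting a constant residual cannot reverse the order of the rates. Simple FCCP overshoot is less likely with small steps, although inhibition before full stimulation remains possible.

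What about time? E is always measured after P, and digitonin stays in the chamber. A stepwise titration can overestimate the necessary dose because earlier additions are still acting when the next arrives. It also establishes only that respiration peaks briefly, whereas your runs require stability through a 15-minute wait and a long titration. Gradual outer membrane damage and cytochrome c loss would make E look low. Because the dose was chosen in young cells, differences in cholesterol or cell composition could make older samples decay faster. Similar P does not exclude that, and P itself might already be depressed.

I am very sure that these E values should not be reported as capacities, but only moderately confident that digitonin is responsible. More donors would just make the bias more precise.

I would pause recruitment and split fresh samples from a few donors of each age between the present dose and lower doses, pairing each FCCP titration with a time-matched solvent run. Decline without FCCP would identify rundown, while decline only with FCCP would implicate the uncoupler. Adding cytochrome c at the end, before the inhibitors, would test for outer membrane damage.

Then fix one protocol that gives full permeabilization, stable P and E at least equal to P in both ages, and run 20 donors per group with it. Report the first ten separately as method development, without pooling them or claiming an age effect.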